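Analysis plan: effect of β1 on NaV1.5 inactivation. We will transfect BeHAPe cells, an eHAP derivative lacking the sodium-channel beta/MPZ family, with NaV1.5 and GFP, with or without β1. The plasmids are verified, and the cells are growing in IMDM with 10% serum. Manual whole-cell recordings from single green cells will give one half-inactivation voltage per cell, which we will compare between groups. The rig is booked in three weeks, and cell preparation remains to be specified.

Conditioned medium will be started now, because BeHAPe cells bleb in fresh medium and may then never form gigaohm seals. We will grow them to confluence, culture them another week, filter the medium at 0.22 µm and store it at 4°C.

Shear also causes blebs, so a mesh will replace most trituration. At 24 hours after transfection, we will lift the cells with Versene, wash and resuspend them in conditioned medium, and immediately pass them through 10 µm nylon mesh, pipetting sparingly. They will be plated sparsely in that medium on several 35 mm plastic dishes and recorded 12–16 hours later. Both groups need this handling, since β1 does not cure the blebbing.

Each dish will enter bath solution separately and be finished within about 30 minutes. We will patch smooth cells of similar fluorescence and compare Boltzmann midpoints. Because we select on expression, current density will not be interpreted as trafficking.

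These precautions help only partly and rest on one laboratory's qualitative observations, so a pilot session will set our expected daily yield.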